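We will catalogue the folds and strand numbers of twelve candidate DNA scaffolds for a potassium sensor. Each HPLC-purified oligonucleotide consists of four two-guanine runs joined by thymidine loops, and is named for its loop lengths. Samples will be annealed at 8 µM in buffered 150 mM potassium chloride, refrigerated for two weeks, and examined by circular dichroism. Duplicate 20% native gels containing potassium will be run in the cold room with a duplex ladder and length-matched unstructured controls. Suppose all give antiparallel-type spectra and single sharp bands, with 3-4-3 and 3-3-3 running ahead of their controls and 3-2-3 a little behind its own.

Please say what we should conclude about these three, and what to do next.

The tempting reading is that 3-4-3 and 3-3-3 are monomers while 3-2-3 is a dimer, but I think only the first part is reasonably supported. Running ahead of a length-matched unstructured strand is what a compact intramolecular fold should do, and the spectra fit antiparallel quadruplexes. Circular dichroism reports guanine stacking geometry, however, and cannot count strands.

Mobility depends on shape and effective charge as well as mass. At only sixteen nucleotides, 3-2-3 may gain little speed by folding, while associated potassium offsets some of its charge. A monomer could therefore trail its control slightly. Equally, a compact dimer of thirty-two nucleotides could run there, and two weeks in cold, concentrated potassium gives strands ample opportunity to associate. The shorter central loop might favour either a different monomeric fold or such association. The duplex ladder cannot decide between them, because its shape and charge distribution differ from both.

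Other explanations are less persuasive. HPLC purification and a single sharp band argue against synthesis debris or assorted aggregates, potassium in a cold gel makes wholesale unfolding less likely, and duplicates guard against an odd lane. Yet a reproducible, sharp band could belong to either strand number. The risk is that the catalogue records a change in molecularity that is really a change in mobility, or assumes the faster bands are monomers without any mass calibration.

I would enter all three as antiparallel-type, with 3-4-3 and 3-3-3 as probable monomers and 3-2-3 as unassigned. Then measure their masses by sedimentation equilibrium ultracentrifugation, using the same buffer, concentration, cold temperature and storage history. A mass near 5 kDa for 3-2-3 would indicate one strand, one near 10 kDa would indicate two, and an intermediate value would suggest a mixture.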